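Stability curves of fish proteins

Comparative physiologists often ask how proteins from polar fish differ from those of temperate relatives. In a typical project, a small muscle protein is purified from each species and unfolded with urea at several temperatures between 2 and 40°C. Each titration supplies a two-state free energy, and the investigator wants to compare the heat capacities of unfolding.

Fitting everything at once is risky, because apparent ΔG can plateau on cooling, reducing the curvature and hence ΔCp. Measure each exact protein at five or more temperatures, fit the Gibbs-Helmholtz equation without the coldest, and extrapolate back. Omit and report cold values that deviate systematically beyond replicate and prediction error, raising the cutoff until ΔCp settles. Retain those that agree. A cysteine-free substitute cannot settle the question: in E. coli RNase H, the one well-established example, the plateau depends on a single cysteine even under reducing conditions.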